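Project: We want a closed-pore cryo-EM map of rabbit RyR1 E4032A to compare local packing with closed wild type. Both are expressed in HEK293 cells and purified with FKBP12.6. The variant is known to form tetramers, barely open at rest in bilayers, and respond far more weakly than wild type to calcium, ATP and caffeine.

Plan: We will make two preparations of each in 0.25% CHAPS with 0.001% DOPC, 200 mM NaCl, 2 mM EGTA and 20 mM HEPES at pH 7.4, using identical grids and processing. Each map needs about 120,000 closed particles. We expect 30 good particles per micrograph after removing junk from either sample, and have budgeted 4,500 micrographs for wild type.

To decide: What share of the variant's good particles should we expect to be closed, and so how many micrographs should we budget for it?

With 2 mM EGTA and no added calcium, ATP or caffeine, our buffer should already hold wild-type RyR1 almost entirely closed. Free calcium should be in the low nanomolar range or below, far under the micromolar levels that activate the channel, and FKBP12.6 further favours closure. The variant's weak response to activators therefore offers us almost no extra closed particles, because there is hardly any open population left to remove.

We should consider whether it could instead give us fewer. A channel that is silent in bilayers might be misassembled, but E4032A forms tetramers, and our estimate of 30 good particles per micrograph already excludes junk in both samples. Detergent can shift gating relative to a membrane, but both proteins get the same CHAPS and DOPC, and nothing in the variant's behaviour suggests it would open under those conditions. Calcium-inactivated and ligand-primed states could complicate classification in another buffer, but we are supplying nothing to populate them.

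The mutation may well change local packing or make its surroundings more mobile. That could weaken the density nearby, but it would be part of the difference we are trying to see, and those particles would still have closed pores. It gives us no reason to discount the closed share in advance.

At 30 good particles per micrograph, reaching 120,000 takes 4,000 micrographs if every particle is closed, or about 4,200 if 95% are. Collecting 4,500 gives us 135,000 good particles and meets the target as long as about 89% are closed. Cutting the variant to 4,000 would remove that margin on the strength of an advantage we do not expect it to have.

We should expect nearly all of the variant's good particles to be closed, with 95% or more as a planning figure. We can be fairly confident of that, although the exact share will come from classification. We will budget 4,500 micrographs for E4032A, the same as for wild type.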